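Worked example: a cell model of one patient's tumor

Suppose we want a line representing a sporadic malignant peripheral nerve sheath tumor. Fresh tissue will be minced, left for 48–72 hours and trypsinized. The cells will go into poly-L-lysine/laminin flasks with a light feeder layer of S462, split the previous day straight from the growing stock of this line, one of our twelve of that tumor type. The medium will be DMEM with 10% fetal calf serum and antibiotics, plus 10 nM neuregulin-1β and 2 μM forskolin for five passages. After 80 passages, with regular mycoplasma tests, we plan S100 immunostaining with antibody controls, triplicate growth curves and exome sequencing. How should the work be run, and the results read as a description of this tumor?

Your staining, growth curves and exome will describe whichever cells occupy the flask at passage 80. The S462 feeders come straight from growing stock, with no irradiation or mitomycin C, so they can keep dividing. They are already adapted to culture, whereas primary tumor cells often grow slowly or senesce. Even starting at 1%, they would need only about seven extra doublings to become the majority.

If none of the patient's cells survived, you would still see a vigorous, mycoplasma-free line with mutations typical of this tumor type. S100 cannot distinguish the two, since it is variable or absent in these tumors, and antibody controls say nothing about the donor.

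As written, you will most likely recover S462, so the results should not be attributed to this patient. Omit the feeders and rely on the coating and supplements, or arrest them and confirm that a feeder-only flask produces no outgrowth. Save original tumor and blood, then compare STR profiles early, at banking and at passage 80 against these and all twelve laboratory lines. Only a patient match without S462 alleles justifies characterization. Even then, compare the exome with the original tumor's to identify changes acquired or selected in culture.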